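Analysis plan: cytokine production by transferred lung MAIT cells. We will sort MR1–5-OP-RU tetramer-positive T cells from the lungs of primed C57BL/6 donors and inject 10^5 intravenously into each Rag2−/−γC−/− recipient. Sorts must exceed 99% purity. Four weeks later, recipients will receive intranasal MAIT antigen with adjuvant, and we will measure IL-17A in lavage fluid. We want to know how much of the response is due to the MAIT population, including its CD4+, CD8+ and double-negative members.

Graft preparation. Sort purity cannot secure attribution, because rare conventional T cells can expand to about a tenth of the graft within two weeks. Recipients will therefore receive 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on days 2 and 5, with no further doses.

Expected composition. We will analyse all three MAIT subsets and will not classify treated grafts as double-negative. Although many MAIT cells carry these targets, that does not necessarily predict lasting loss from a population that subsequently expands. This short course removes conventional T cells while leaving eventual MAIT frequency and subset proportions largely unchanged. The mechanism is unknown.

Verification. The evidence is limited and allows modest shifts or transient loss, so a pilot will compare treated and untreated recipients at four weeks. We will confirm that tetramer-negative T cells disappear, count MAIT cells per lung, and compare subsets with the recorded input. Missing coreceptor staining will prompt a check for masking by residual antibody.

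Primary comparison. Lavage IL-17A in treated recipients will be compared with that in identically stimulated hosts given antibodies but no cells.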